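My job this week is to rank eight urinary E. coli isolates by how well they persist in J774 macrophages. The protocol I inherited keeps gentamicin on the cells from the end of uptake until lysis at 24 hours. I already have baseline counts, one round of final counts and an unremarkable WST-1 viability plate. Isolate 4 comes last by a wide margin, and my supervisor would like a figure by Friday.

Was isolate 4 killed inside, or did it emerge alive into gentamicin? Neither lysates nor bulk WST-1 can tell me.

I'll rerun, washing twice and going antibiotic-free for the final two hours, then plating all the supernatant (S) and the lysate (L). Beside each retention value I'll plot S/(S+L). A high fraction would stop me labeling it a poor survivor.

Division would inflate S, and optical density could miss it. So first I'll take timed colony counts from every isolate's macrophage-free supernatant, and trim the two hours if anything multiplies sooner.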